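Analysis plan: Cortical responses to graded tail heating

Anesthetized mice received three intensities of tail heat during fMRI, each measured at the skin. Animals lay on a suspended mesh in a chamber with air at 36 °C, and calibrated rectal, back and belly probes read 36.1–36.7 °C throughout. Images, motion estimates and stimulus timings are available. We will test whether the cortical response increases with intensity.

We will fit the usual general linear model to each mouse, with one regressor per intensity plus motion covariates, and test the linear trend across animals. Body warming can confound such comparisons when a floor must offset losses to cooler air through a small skin patch, making that patch noxiously hot despite normal core temperature. These mice were suspended in air near core temperature, and their bellies stayed well below the 40–42 °C nociceptor threshold. We will therefore treat the intervals between stimuli as an ordinary baseline, without further thermal checks.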